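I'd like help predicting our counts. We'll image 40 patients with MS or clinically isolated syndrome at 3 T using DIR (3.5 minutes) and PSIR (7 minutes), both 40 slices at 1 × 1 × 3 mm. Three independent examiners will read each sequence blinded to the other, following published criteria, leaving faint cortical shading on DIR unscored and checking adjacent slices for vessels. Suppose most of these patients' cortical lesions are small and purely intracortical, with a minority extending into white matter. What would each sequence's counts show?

The counts will depend mostly on how well each sequence shows a small lesion within a cortex only 2 to 3 mm thick. DIR suppresses both white matter and CSF, which makes larger lesions conspicuous but leaves little signal. A small intracortical lesion, diluted in a 3 mm slice, becomes a slight brightening of an already bright, noisy ribbon. PSIR preserves the sign of the magnetisation, giving strong T1 contrast and clear cortical boundaries, and here it also has twice the acquisition time.

Your rule of leaving faint DIR shading unscored could discard some real lesions and widen the gap. To explain the whole difference, though, most of the extra PSIR lesions would have to be recognisable on DIR and merely rejected. That is unlikely for lesions this small. Shading that cannot be distinguished from noise or normal cortical variation reflects a limit of the image, and scoring it would add false positives along with true lesions. Some will be visible in hindsight with PSIR alongside, but that is not independent detection.

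PSIR could also overcount vessels and perivascular spaces, which appear dark. Your adjacent-slice checks should remove most of these, leaving too few to account for a large difference.

I would expect PSIR to give clearly higher counts, roughly two to four times the DIR total, with most of the gain in purely intracortical lesions. More patients should have at least one cortical lesion on PSIR, particularly those with low lesion loads. DIR should do relatively better on lesions extending into white matter, so these will form a larger share of its count, although PSIR should find as many or more and reclassify some. Both will miss many tiny and subpial lesions. The result would be a real detection advantage for PSIR as you have acquired it, including its longer scan time.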